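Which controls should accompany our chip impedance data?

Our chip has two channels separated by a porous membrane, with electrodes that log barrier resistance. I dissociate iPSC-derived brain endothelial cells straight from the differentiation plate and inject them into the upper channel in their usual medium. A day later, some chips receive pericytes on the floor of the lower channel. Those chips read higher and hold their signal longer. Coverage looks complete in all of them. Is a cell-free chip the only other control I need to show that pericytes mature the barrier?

You also need endothelium loaded with ROCK inhibitor. Freshly dissociated cells have to attach and spread in a chip just as on an insert. Without help, they can cover the membrane yet reach only about half their attainable resistance. Pericytes can make up that deficit, and your electrodes cannot distinguish this recovery from maturation.

Split one suspension and add 10 µM Y-27632 to one half. Load the chips, then flush both channels with drug-free endothelial medium at 24 hours. Only afterward, introduce pericytes beneath half of each set. Keep all four groups in endothelial medium and record for a week, using duplicate chips from at least three differentiations. Subtract the cell-free resistance and multiply by membrane area.

Now compare everything with the inhibitor-treated chips that lack pericytes. If pericytes merely lift untreated cells to that level and add nothing to treated cells, they are repairing loading stress. If that reference is high and steady and co-culture still exceeds it, you have support for enhancement. The evidence comes from limited work on filters, so let these four groups settle it for your device.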